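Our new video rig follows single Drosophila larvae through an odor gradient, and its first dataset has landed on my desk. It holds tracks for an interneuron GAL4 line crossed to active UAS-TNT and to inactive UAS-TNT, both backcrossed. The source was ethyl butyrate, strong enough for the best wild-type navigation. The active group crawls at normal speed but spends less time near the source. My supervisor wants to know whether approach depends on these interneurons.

I should track larvae carrying active TNT without a driver, and find a source concentration where they navigate normally, before interpreting this. That strain can apparently be less attracted in its own right, despite backcrossing and a stimulus that saturates wild type. A camera cannot separate that from silencing, and normal speed doesn't show normal smell. The evidence comes from a single odor and assay, so our rig needs its own check.

First I'll cross each TNT line to the background strain. Those two groups and driver/inactive larvae get a concentration series, and I'll freeze the lowest setting where all three approach reliably and alike.

Next I'll interleave all four genotypes in the same sessions, taking each larva's fraction of time near the source as one observation. I'll model driver presence, TNT form and their interaction, which estimates the specific effect. To claim dependence in this gradient, I need the silenced larvae significantly below both driver/inactive and driverless active larvae. For now, I can tell my supervisor only that two genotypes differ.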